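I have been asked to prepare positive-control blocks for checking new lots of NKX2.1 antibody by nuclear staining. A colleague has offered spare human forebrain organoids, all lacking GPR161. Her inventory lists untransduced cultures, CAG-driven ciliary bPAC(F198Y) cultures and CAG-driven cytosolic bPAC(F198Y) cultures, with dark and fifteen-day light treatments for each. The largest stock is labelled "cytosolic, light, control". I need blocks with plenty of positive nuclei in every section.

What catches my eye is CAG together with fifteen days of light. That so-called control contains a strongly expressed cyclase that has been working throughout patterning. It is tempting to assume that only ciliary cAMP restrains Hedgehog, as work in zebrafish and cultured cells suggests. In these organoids, however, prolonged cAMP elevation suppresses ventral fate whether it comes from the cilium, the cytosol or forskolin. If I embed that stock, sparse staining could make me reject a perfectly good antibody.

I will rank the material by cyclase activity. The untransduced mutant, lit or dark, should have the most NKX2.1-positive cells. The dark F198Y lines should have similar numbers or somewhat fewer, and both illuminated bPAC lines should have the fewest. I will ask for the untransduced cultures, even though there are fewer of them.

The evidence behind this ranking is limited, so I will stain siblings with our trusted antibody lot before embedding the rest. I also will not use the illuminated lines as negative controls without checking, since some ventral cells may remain.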